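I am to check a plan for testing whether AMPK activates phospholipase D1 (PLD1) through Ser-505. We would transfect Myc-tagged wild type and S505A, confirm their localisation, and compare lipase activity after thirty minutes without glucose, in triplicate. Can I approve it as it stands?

Nothing here tests what the altered protein is supposed to retain. Functions share machinery, so disabling one can silently disable another. I remember that depleting Sec22b to block one delivery route in dendritic cells can also deplete endosomes needed for antigen presentation, possibly by misrouting, while standard markers look fine.

Normal localisation could reassure me just as falsely. If the mutant cannot catalyse at all, I would credit its whole deficit to phosphorylation.

I'll ask for S505Q. The evidence is sparse and unexplained, but alanine here reportedly abolishes basal activity, while glutamine spares it and prevents phosphorylation. We need fed cells and an empty vector first, with background-subtracted mutant activity close to wild type at equal expression. For untested sites, I'll order both residues and let resting activity decide.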